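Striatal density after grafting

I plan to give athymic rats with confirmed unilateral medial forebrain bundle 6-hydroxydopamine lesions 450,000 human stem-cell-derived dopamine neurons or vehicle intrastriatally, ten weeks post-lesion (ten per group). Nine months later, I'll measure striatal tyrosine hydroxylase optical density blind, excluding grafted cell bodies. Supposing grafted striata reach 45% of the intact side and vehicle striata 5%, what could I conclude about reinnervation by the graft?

The signal begins as tyrosine hydroxylase made in neuronal cell bodies and transported into their processes. Enzyme remaining in grafted cell bodies is excluded, and enzyme from cells that died soon after grafting will have been cleared long before nine months. What is fixed in the measured tissue is therefore mainly enzyme in living fibres.

The antibody then binds both rat and human enzyme, so spared host axons could contribute. However, the vehicle group puts spared fibres, spontaneous sprouting and the response to injection together at 5%. The graft might stimulate additional host sprouting, but explaining 45% would require roughly a ninefold increase. That is implausible after a near-complete bundle lesion, and by ten weeks degeneration is essentially over, leaving little to rescue. Co-staining for human NCAM could apportion any small host contribution, but the main inference does not depend on it.

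Finally, staining becomes a ratio of optical densities. Nonspecific staining adds signal, saturation hides it, and averaging loses the distinction between dense fibres near the graft and sparse ones farther away. The low vehicle value shows that background is small. Saturation on the intact side or different enzyme content per axon could shift the percentage, but would hardly create this separation.

The result would support substantial, partial reinnervation by the graft, amounting to about 40 percentage points of intact-side staining above vehicle, or roughly 42% of the deficit. This describes tyrosine hydroxylase-positive innervation in the sampled region, while dopamine release and behavioural recovery would need their own measurements.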